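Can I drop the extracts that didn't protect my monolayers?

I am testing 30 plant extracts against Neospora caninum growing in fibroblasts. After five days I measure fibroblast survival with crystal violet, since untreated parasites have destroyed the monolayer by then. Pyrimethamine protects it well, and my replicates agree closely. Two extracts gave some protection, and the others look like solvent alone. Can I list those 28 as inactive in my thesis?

Best answer: For now, list them as "no monolayer protection; effect on parasites not measured." Crystal violet reports attached fibroblasts. An extract could lower parasite numbers substantially and still leave enough to destroy the monolayer by day five. Pyrimethamine shows only that the assay detects pyrimethamine's effect.

Retest all 30 alongside solvent and your reference drug, fixing before the parasites burst out. Stain with DAPI and an anti-Neospora antibody, then count host cells and parasites per host cell in three independent experiments. Scoring cells simply as infected or uninfected would overlook smaller vacuoles.

Calculate reduction as 1 − (treated parasites per cell / solvent parasites per cell). Call hits on that value alone, for instance at three standard deviations beyond solvent. Where fibroblasts are also lost, check toxicity on uninfected monolayers.

A similar gap occurs with Theileria, where a compound can cut parasite load about as much as the reference drug without changing host growth. I don't know how often your assay misses activity, but plotting the counts against your crystal violet values will show you.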